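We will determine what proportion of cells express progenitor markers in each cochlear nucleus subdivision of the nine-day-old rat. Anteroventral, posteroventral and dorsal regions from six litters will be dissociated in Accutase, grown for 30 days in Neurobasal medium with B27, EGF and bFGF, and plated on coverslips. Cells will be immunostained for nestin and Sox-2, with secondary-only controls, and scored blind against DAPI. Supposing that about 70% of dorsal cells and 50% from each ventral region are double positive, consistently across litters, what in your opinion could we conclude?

The six litters, blind scoring and secondary-only controls should give reliable counts of what is on the coverslips. My concern is how those cells relate to the ones that were in the rat 30 days earlier.

Serum-free medium with EGF and bFGF is designed to expand neural progenitors. Most differentiated neurons will be lost during dissociation or culture, while cells that respond to the growth factors keep dividing. As a rough illustration, a population starting at 1% and doubling every four days would expand about 180-fold and make up nearly two-thirds of the culture, even if all the other cells survived. These conditions can also induce nestin in young astrocytes, many of which already express Sox-2, so a double-positive cell need not descend from one.

For the counts to represent the tissue, positive and negative cells would have to survive and multiply about equally and keep their original markers. That is not plausible in this medium. Nor does treating all three regions alike rescue the comparison, because they contain different cell types that may respond differently. Going from 50% to 70% requires only about 2.3 times as many positive cells per negative cell, or little more than one extra doubling in a month. Such a difference could recur in every litter, even from identical starting proportions.

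To measure the proportions in the animal, fix brainstems at day nine, stain sections for nestin and Sox-2, and count stereologically within each subdivision. Adding Ki-67 and glial markers would help to identify the positive cells.

From the proposed result, you could conclude that all three subdivisions yield cells expressing progenitor markers after a month in this medium, and that dorsal cultures end up with a larger share. You could not conclude what proportion express them in the rat, or that the dorsal nucleus contains more.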